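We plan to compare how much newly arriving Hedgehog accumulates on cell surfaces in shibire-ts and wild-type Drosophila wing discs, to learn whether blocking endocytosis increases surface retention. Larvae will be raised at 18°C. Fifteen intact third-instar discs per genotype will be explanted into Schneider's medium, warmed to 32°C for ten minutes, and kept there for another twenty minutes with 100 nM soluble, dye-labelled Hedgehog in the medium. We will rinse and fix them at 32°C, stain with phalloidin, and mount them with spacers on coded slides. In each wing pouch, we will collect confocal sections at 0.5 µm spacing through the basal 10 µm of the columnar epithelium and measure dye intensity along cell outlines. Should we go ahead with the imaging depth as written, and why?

The depth is right if it covers the surfaces that your labelled Hedgehog can reach. The main objection is that pouch cells are several tens of micrometres tall and endogenous Hedgehog is found apically as well as basolaterally, so a basal stack might miss an important pool.

Your signal, however, comes only from protein added to the medium. In an intact disc, the apical surfaces face a closed lumen beneath the peripodial epithelium, and septate junctions restrict passage between cells. The basal side faces the medium through a basement membrane that should admit a protein as small as soluble Hedgehog. New ligand should therefore meet the basal and neighbouring lateral membranes first.

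Could it move beyond your stack within twenty minutes? Some may diffuse further up the lateral spaces, but that route is open in both genotypes. Some may be carried apically through wild-type cells, but that requires internalization, so the resulting loss from the basal surface is part of the effect you are testing. Neither route undermines a comparison at matched depth.

Could the basal signal be something other than surface protein? Dye held in the basement membrane should form a sheet beneath the cells, largely distinguishable from the phalloidin outlines in successive sections. Endosomes close to the cortex could be counted as surface signal in wild type, but that would tend to shrink the predicted difference, and deeper imaging would not resolve them. Release of the shibire block during handling is dealt with by rinsing and fixing at 32°C.

Yes, go ahead with the basal 10 µm as written, because it samples the surface where the added Hedgehog arrives. I am confident about the depth. I expect brighter outlines in shibire-ts discs, though with only moderate confidence, because that depends on how much bound Hedgehog dynamin normally clears in twenty minutes, which is what your experiment will tell you.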